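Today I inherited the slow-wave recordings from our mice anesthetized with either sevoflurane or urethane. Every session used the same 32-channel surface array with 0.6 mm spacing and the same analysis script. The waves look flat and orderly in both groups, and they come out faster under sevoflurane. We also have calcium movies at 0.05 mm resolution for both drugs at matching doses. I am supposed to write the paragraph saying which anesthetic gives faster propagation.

I cannot rank them yet. Speed is 1/|∇T| for arrival times T, and coarse sampling lets gradients pointing different ways partly cancel. Whichever drug produces more tangled waves could gain enough apparent speed to take the lead, even with identical hardware. That averaging also flattens the fronts, so their tidy appearance cannot reassure me. I will downsample both sets of movies in steps to 0.6 mm, detect waves afresh each time, and plot speed and planarity against spacing. I will trust sevoflurane's lead only if it persists toward finer spacing. Crossing curves mean I write "scale-dependent."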